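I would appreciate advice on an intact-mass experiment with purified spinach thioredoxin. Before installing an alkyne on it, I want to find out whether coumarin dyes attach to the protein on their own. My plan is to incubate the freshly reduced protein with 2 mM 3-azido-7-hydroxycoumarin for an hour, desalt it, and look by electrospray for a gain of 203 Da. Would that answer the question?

No, because that search could miss a reaction. Within an hour, millimolar azidocoumarin alone converts some of a reduced bacterial peroxiredoxin into two species, assigned as an adduct missing N₂ and a sulfur-loss product. Thioredoxin may or may not follow suit. Run a matched vehicle sample, deconvolve below the parent as well as above, and look for about +175.1 Da (reagent minus 28.01) and −32.06 Da. Any attachment could reflect the azide, so it would not settle your question about the dye. For that, incubate thioredoxin with the corresponding azide-free aminocoumarin.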